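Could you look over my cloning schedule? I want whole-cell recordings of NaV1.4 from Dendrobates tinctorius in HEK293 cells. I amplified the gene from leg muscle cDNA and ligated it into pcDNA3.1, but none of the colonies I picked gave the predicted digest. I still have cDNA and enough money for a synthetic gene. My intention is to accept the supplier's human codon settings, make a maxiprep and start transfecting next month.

Wrong digests like these can arise when a long channel gene recombines in E. coli and cells with damaged copies take over the culture. Poison frog NaV1.4 can keep doing this after optimization for human cells, so your order might buy you the same problem. What has worked is rewriting the DNA to differ maximally from the original without altering the protein. Spend your synthesis money on that.

First, amplify the gene from your remaining cDNA and sequence the products without cloning them. This gives you a reference that bacteria have never touched.

Second, go through that reference codon by codon, substituting whichever synonym differs most. Where two are equally different, favor the one further from any failed construct.

Third, inspect the draft for repeats you have created, motifs resembling bacterial promoters, very high or low GC content and stretches of rare codons, and repair them.

Fourth, divide the number of unchanged bases by the coding length. Nobody knows how low this identity must be, so choose the lowest practical design. Make sure that it translates to exactly your protein.

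Fifth, tell the supplier to turn its optimizer off, or it may undo your work.

If the conventional order has already gone out, try extra colonies in a strain for unstable inserts at 30 °C while preparing the replacement. Repeated rearrangement in independent clones means it is time to resynthesize.

Before transfecting, confirm that the clone withstands regrowth, and digest and fully sequence the maxiprep itself. Record mock-transfected cells alongside it. Currents may be several times smaller than those of human NaV1.4 even with an intact plasmid, so do not discard a clone on amplitude alone.

Support for this plan is qualitative and comes from two related genes, which makes those checks essential. The construct will not suit questions about native codons or RNA regulation.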